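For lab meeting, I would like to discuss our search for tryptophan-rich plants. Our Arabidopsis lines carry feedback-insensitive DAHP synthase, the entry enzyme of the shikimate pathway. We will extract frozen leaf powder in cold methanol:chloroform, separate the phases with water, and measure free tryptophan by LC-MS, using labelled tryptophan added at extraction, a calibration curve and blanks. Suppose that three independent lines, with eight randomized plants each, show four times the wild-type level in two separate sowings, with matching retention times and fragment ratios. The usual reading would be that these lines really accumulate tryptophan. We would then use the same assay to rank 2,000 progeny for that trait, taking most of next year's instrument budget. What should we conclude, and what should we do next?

Your fourfold figure is a ratio of natural to labelled tryptophan, converted through a curve and divided by the amount of leaf. For it to mislead, something other than free tryptophan in the living leaf would have to change that ratio or that denominator.

The engineered lines probably contain much more of other aromatic compounds, which could suppress ionization or alter recovery. However, the labelled standard goes in at extraction and experiences essentially the same effects. Another compound might be mistaken for tryptophan, including a conjugate that fragments in the source, but it would have to match both the retention time and the fragment ratios, which is unlikely.

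The standard would not correct for tryptophan formed during extraction, so that possibility deserves a closer look. Opening the shikimate pathway could build up intermediates, and I know that one of them, arogenate, readily turns into phenylalanine in acid. Tryptophan has no comparable easy route. Making it from anthranilate or indole intermediates takes enzymes, and frozen powder dropped into cold methanol and chloroform gives those enzymes little opportunity. The same conditions work against release from protein and are too mild to hydrolyse ordinary conjugates appreciably.

Differences in leaf water content could shift the denominator, but hardly fourfold. An insertion effect or a favourable tray position would not recur in three independent lines, randomized across two sowings. You might also doubt the biology, since anthranilate synthase has its own feedback control by tryptophan. That control can limit a rise without forbidding one, because more chorismate can push against the inhibition.

Finally, the progeny would be ranked for the same trait, in the same tissue, with the same assay, so the screen does not depend on any further claim about flux or mechanism. None of these alternatives gives a credible reason to hold back the budget.

I would conclude with high confidence that these lines accumulate about four times as much free tryptophan in their leaves as wild type. Go ahead and rank the 2,000 progeny with the assay as it stands.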